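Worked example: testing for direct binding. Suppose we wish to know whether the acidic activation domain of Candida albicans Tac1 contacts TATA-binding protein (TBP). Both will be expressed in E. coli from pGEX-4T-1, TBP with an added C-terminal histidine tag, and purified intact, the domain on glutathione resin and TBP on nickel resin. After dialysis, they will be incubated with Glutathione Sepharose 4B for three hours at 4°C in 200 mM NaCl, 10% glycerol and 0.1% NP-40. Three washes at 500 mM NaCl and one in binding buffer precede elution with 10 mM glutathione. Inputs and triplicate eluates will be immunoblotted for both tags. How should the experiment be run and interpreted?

A pull-down demonstrates binding only if the prey has no route onto the resin except through the bait. Here both proteins come from pGEX-4T-1, which adds an N-terminal GST, and both are purified intact. The prey is therefore GST–TBP–His. Purifying it on nickel does not remove its GST, so it will bind Glutathione Sepharose directly, withstand 500 mM NaCl and elute with glutathione, just as the bait does.

This background would not cancel usefully against a control. The resin binds milligrams of GST per millilitre, so with typical microgram inputs it should capture much of the prey, swamping any contribution from Tac1. A GST-only control would also be strongly positive, and differences between lanes could reflect competition for resin or exchange of GST subunits.

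TBP might also stick to the Sepharose itself, but detergent, high-salt washes and specific elution should make that minor beside capture through GST.

As planned, both tags will appear in the eluates whether or not Tac1 contacts TBP. TBP should instead be expressed with only a histidine tag. Alternatively, its GST can be cleaved with thrombin, followed by removal of the protease and depletion of free GST and uncleaved fusion on glutathione resin. Equal amounts of this prey should then be tested against GST–Tac1 domain, equimolar GST and empty beads, with nuclease treatment to exclude bridging by nucleic acid. Recovery of TBP clearly above both controls would support direct binding. A negative result would need repeating with 150–200 mM washes, since 500 mM salt can strip genuine acidic activator contacts.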